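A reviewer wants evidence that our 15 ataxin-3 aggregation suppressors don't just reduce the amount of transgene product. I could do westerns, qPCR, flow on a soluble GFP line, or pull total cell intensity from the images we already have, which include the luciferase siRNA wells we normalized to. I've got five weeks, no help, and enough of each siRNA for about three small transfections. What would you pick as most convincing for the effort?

I'd do westerns in the ataxin-3 line, backed by your existing images. The reviewer asked about the protein itself: qPCR misses translation and turnover, and soluble GFP is a different product.

Spend the first few days extracting background-subtracted, integrated intensity per cell. Treat it as supporting evidence, since aggregates can saturate pixels. Check the luciferase wells against mock or non-hit wells too, because a control that lowers expression would hide the same effect in your hits.

Then run two independent transfections in 24-well plates with the screen's timing and siRNA concentration, including luciferase, a second unrelated control siRNA and mock on every gel. If only luciferase reads below mock, use the second control as your baseline for both protein level and aggregation. Use the third transfection as a final replicate once the blots work. Load whole-cell SDS lysate without discarding the pellet, normalize to total protein stain, and include 100%, 75% and 50% control loadings to show you could detect a modest drop. Keep the stacking gel on for transfer, or add a filter trap, because SDS-resistant aggregates won't run with the monomer.

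Plot protein level against aggregation for all 15, with confidence intervals. Freeze part of each harvest for RNA, so that any hit that lowers the protein can go to qPCR without another transfection. Lower protein with unchanged mRNA could reflect increased clearance, which is worth reporting separately.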